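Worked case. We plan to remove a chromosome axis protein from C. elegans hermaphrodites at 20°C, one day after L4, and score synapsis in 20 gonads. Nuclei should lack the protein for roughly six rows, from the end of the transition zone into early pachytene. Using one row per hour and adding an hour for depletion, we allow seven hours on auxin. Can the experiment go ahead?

A stock rate is being used for one stretch of a longer path. That misleads when the stretch differs substantially from the cases behind the rate, because the calculation gives it their speed. It happens in mid and late pachytene, where nuclei slow to about 0.8 and 0.57 rows per hour, and transit takes about half as long again as the rule predicts.

For that error to arise, the path must enter the last 20 rows of pachytene. At this age pachytene spans over 40 rows, and our nuclei are scored near its beginning. They move at about 1.2 rows per hour, covering about seven rows in six hours, which meets the aim of roughly six. The familiar approximation serves well here. Treat for seven hours, dissect and score as planned.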